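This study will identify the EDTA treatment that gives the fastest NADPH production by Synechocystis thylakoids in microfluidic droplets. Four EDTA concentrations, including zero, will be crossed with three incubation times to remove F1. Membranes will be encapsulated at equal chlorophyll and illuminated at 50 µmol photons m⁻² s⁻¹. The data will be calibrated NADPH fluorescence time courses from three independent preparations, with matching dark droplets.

Treatments will be ranked only after phycobilisome reconstitution. EDTA extracts these antennae alongside F1, so an uncorrected ranking in low light would penalize thorough stripping and could show a spurious plateau. Chlorophyll normalization cannot detect the loss of a chlorophyll-free antenna.

Before encapsulation, every sample, including controls, will be washed into 10 mM MgCl₂ buffer. It will receive purified phycobilisomes (about 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll per mL), stand for 20 minutes in darkness at room temperature, and be pelleted. A preliminary titration will raise this amount until rates saturate. Immunoblots will track F1 and phycobiliproteins.

The primary outcome will be each dark-corrected slope divided by that of reconstituted, unstripped membranes with 2 mM ADP and 5 µM FCCP. Because FCCP can partition into oil, this benchmark will also be verified in bulk. We will select the mildest treatment whose ratio approaches one.

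We anticipate roughly doubled rates, against about a third more from stripping alone. That estimate may not transfer to droplets, so unreconstituted aliquots and FCCP-free controls will run alongside.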